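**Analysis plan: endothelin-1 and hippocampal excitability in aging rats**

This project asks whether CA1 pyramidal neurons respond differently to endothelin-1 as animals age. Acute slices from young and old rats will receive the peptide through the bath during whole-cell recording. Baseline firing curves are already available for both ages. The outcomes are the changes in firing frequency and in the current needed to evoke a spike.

Before comparing ages, we will fix a concentration that constricts vessels in neither group. Slice vessels remain contractile, and endothelin-1 at 1 nM or above can destabilize recordings and eliminate spikes. A conventional saturating dose could therefore make a vascular difference look neuronal.

Pilots will use 50, 100 and 200 pM, each on a fresh slice, with a large neighboring vessel imaged before and during exposure. We will adopt the highest level that, at both ages, causes no narrowing or tissue shift and keeps series resistance within 15% of baseline for 30 minutes. We anticipate roughly 200 pM, although this rests on limited mouse amygdala evidence. A small effect will not justify escalation.

Outcomes will come from 500 ms steps spanning 0 to 500 pA. Changes relative to time-matched vehicle will be compared between ages using two-sided tests, since the direction in CA1 cannot be assumed.

Complete silencing will not be scored as maximal inhibition, even if antagonists prevent it, because they also act on vessels. It will trigger image review and repetition at a lower dose.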